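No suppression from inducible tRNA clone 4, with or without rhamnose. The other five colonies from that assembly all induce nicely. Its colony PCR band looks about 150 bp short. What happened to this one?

Clone 4 most likely lacks the tRNA insert, since 150 bp is about the size of a tRNA gene with its flanks. It could be reclosed or carried-over vector, or a misassembly that deleted the tRNA or part of its promoter. That's ordinary cloning background, and five working siblings show that your design is fine.

I'd discard it, sequence two of the good clones, and freeze a verified one. Grow your stocks without rhamnose and with 0.2% glucose to keep the suppressor repressed, then wash out the glucose before inducing.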